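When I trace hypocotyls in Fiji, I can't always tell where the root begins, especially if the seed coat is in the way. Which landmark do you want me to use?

Use the collet, the junction where the hypocotyl narrows into the root and a dense ring of root hairs appears. Put your endpoint at the upper edge of that ring, where the first hairs emerge, and trace along the midline to the point where the cotyledon petioles separate. The Segmented Line tool works well for following bends.

If the hairs aren't visible, look for the change from the thicker, greenish hypocotyl to the thinner, whiter root. Zooming in and adjusting brightness and contrast often brings it out. Don't use the seed coat itself as a landmark, because it can sit above or below the junction.

When the coat covers the junction but you can see hypocotyl on one side and root on the other, use the middle of the hidden stretch and flag that measurement. If the hidden part is more than roughly a tenth of the hypocotyl's length, I'd skip the seedling. Keep a count of those, since dropping mostly short ones will bias the mean upwards.

For the next batch, nudge the coats aside with fine forceps just before the final scan, and use 600 to 1200 dpi against a dark background. Press T after each trace to add it to the ROI Manager, then save the set so you can revisit any doubtful endpoints.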